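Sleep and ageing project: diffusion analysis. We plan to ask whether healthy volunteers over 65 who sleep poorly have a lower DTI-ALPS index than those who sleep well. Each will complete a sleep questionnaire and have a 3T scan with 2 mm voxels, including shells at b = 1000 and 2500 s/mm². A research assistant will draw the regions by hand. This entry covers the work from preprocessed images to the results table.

1. Fit tensors to the b = 1000 s/mm² data, and save colour FA, eigenvalue, Dxx, Dyy and Dzz maps, with x running left–right. These supply both the placement guide and the measurements.

2. Copy the colour map and black out voxels where λ2/λ3, the middle eigenvalue over the smallest, exceeds 1.8. This is the essential addition. In healthy older people, ordinary placement yields ALPS about 0.1 above placement that avoids these voxels, possibly owing to left–right fibres too few to change the hue. Mean FA is nearly the same either way and will not alert you.

3. Hide the sleep scores from the rater, so that expectations cannot guide placement.

4. On the ordinary map, level with the body of the lateral ventricle, put a 2 × 2 voxel region in the blue projection fibres and another in the green association fibres of each hemisphere. Repeat on the masked map, keeping off black voxels. The two sets reveal how much placement matters.

5. For each set and hemisphere, calculate ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

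6. Once placements are locked, count blacked-out voxels within the ordinary regions, separately for good and poor sleepers. If almost none appear, keep the ordinary index and stop here.

7. Otherwise, run the sleep analysis with each index. The drop need not be equal between groups, and a group difference can weaken after masking.

8. Fit a multi-fibre model to a few scans, using the b = 2500 s/mm² shell. Independent evidence is needed because λ2/λ3 nearly duplicates ALPS here, so masking could remove real perivascular signal.

9. Report both indices. Make the masked one primary if left–right fibres concentrate in the blacked-out voxels. If they do not, or the fit cannot be done, label it a sensitivity analysis.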